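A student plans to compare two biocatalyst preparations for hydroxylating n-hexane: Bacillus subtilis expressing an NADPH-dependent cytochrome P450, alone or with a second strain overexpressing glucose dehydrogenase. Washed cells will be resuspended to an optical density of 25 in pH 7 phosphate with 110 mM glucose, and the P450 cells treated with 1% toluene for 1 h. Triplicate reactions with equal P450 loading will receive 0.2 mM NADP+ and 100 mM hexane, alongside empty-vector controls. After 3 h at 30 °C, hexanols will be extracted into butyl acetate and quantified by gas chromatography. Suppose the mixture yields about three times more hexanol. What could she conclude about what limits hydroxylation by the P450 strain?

Let's follow the electrons. Each hexanol costs at least one NADPH, and we supply only oxidized NADP+, so the P450 cells must reduce it themselves. Intact B. subtilis does that by taking up and phosphorylating glucose, then running it through central metabolism. Its own glucose dehydrogenase is mainly a sporulation enzyme.

Now what does an hour in 1% toluene do? It opens the membrane, collapses the proton gradient and lets ATP, phosphoenolpyruvate and nucleotides escape. Adding NADP+ replaces one loss, but does not restore glucose phosphorylation. Glucose dehydrogenase needs only free glucose and NADP+, so it bypasses exactly what we damaged. We need only have cut the native supply to about a third to explain the result, and this treatment could easily do that. Empty-vector controls would not reveal it.

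Could the untreated partner cells reach the external NADP+? Intact ones would do so poorly, but hexane, carried-over toluene and some lysis probably provide access. Residual toluene may also compete for the P450, but that burden is broadly shared and is a weaker explanation for a threefold gain.

She can therefore conclude that NADPH regeneration probably limits the toluene-treated preparation. She cannot conclude that it limits the intact strain, because the treatment probably created or deepened the shortage, and intact cells might instead be limited by hexane entry, oxygen or P450 turnover. We would compare untreated and treated P450 cells, confirm rescue of the treated ones with purified dehydrogenase, and test the intact strain by co-expressing the dehydrogenase inside it.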